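A zebrafish biologist would naturally assume that a brightly glowing pancreas expresses its drug-triggered killing gene throughout. Yet treatment during rapid growth leaves a remnant, probably of cells that turn the gene on late. Their quick regrowth can hide a slower route of regeneration.

A cardiac researcher might similarly trust a reporter to flag every activated fibroblast. Early after injury it misses most, probably through delayed expression, so the supposedly inactive comparison group is full of active cells. In each case, cells beyond the tool's reach obscure the difference being sought.

**Worked case**

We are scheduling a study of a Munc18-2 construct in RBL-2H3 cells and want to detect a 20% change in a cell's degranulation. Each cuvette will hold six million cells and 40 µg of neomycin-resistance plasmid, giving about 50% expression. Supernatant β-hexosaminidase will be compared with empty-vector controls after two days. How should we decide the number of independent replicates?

The target effect belongs to treated cells, while the data will come from treated and untreated cells together. Such mixing always draws an average toward normal. Untransfected secretors, like the pancreatic remnant and the unflagged fibroblasts, conceal the contrast: 20% per cell becomes about 10% per well. A study sized for 20% could easily miss it, and at equal variance would need roughly four times the replicates.

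Improve the mixture before fixing that number. Unlike the late-expressing cells above, cells without plasmid will not catch up, but they can be selected against surprisingly quickly. G418 at 0.6 mg/ml from 24 to 48 hours can bring RBL-2H3 transfectants to nearly 90%, with no wait for stable lines. The expected change then approaches 18%.

Pilot this with an EGFP resistance plasmid, and calculate replicates from the purity and assay variance after selection. For each replicate, budget at least twice the usual cells, select controls identically, and assay equal numbers of washed survivors.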